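## tdTomato in a draining node is not all metastasis

In immunocompetent mice with tdTomato-labelled tumours, the reporter accumulates on follicular dendritic cell (FDC) networks in the B-cell follicles of draining lymph nodes. These networks are a main source of signal alongside metastatic cells, and their signal is similar whether tumours spread readily or poorly. Subcapsular sinus macrophages also contain tdTomato.

Counting all fluorescence as tumour therefore overstates metastasis and can mask differences between groups. FDCs are CD45-negative stromal cells, so a "tdTomato-positive, CD45-negative" rule cannot be trusted to exclude them.

FDCs probably hold the reporter as antibody-bound immune complexes, although antibody-independent capture of tumour debris remains possible. The scoring is the same either way.

## Score tumour cells on stained sections

The following approach is recommended, although it has not been compared with total fluorescence or flow cytometry.

1. Collect nodes at matched primary tumour sizes so that size does not confound spread. Record time since implantation, which may then differ between groups.
2. Fix each node and cryosection at least three levels. Small deposits between levels can be missed.
3. Stain with CD21/35 to mark FDCs, IgD to outline follicles, and DAPI to show nuclei.
4. Exclude net-like signal on FDCs and signal inside macrophages, adding a macrophage marker where needed.
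5. Count intact, nucleated, reporter-filled cells that lack CD21/35. Metastatic cells lie in the subcapsular sinus and sometimes extend deeper.

## Check a new model for FDC signal

For another model or time point, stain and image several nodes per group identically to nodes draining unlabelled tumours. Confirm that FDC networks are visible and that identically processed labelled tumour remains fluorescent. If reporter above the unlabelled control follows the networks, exclude it and validate any bulk or flow readout against sections. If the networks match that control, FDC exclusion is unnecessary under those conditions, but still check macrophages. This detects transferred reporter without identifying how it arrived.

## When FDC exclusion is needed

The effect is established for tdTomato in EO771 mammary tumours in female C57BL/6 mice. Do not assume that other reporters, tumours or hosts are free of it, including reporter-tolerant or antibody-deficient mice.

Reporter and DAPI suffice to call a node positive when a large mass of intact, uniformly labelled cells expands the sinus. Growing tumour colonies from nodes also needs no FDC exclusion. For small deposits or comparisons of burden by fluorescence, identify the FDC networks and count only confirmed tumour cells.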